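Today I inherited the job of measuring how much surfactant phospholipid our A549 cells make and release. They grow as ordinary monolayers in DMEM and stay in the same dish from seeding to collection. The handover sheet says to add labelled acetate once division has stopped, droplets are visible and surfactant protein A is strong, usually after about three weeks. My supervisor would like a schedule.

What I need is active lipid production, and none of those signs establishes it. All three can appear in old cultures whose metabolism is failing, with perhaps a third of the cells dead or dying. Secretion per unit protein is highest at about one week, while phosphatidylglycerol synthesis dwindles towards nothing. I'll therefore plate 200,000 cells per 90 mm dish, start serum-free labelling on day 5, and collect on day 7. If phosphatidylglycerol becomes our priority, I'll label over days 2–4. An unlabelled companion culture will get annexin V and propidium iodide.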